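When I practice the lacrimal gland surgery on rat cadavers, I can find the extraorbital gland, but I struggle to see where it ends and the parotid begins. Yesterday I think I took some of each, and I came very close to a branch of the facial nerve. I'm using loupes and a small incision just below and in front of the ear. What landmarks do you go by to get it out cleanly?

The most reliable landmark is the duct, which leaves the front of the lacrimal gland and runs toward the outer corner of the eye. The gland itself is a compact, flattened, tan disc about a centimeter across, lying on the masseter in its own smooth capsule. The parotid is paler, softer and more loosely lobulated, and spreads behind and below it.

Your incision probably puts you over their junction, so move it slightly forward and upward, between the ear and eye, and lengthen it to 10 to 15 mm while learning. Find the gland's free front edge, lift it by the capsule and work backward with a damp cotton swab. Leave the parotid border until last, when gentle traction will show the plane. If you need to cut through lobules, you have lost it.

The facial nerve branches are white cords running forward close to the muscle. Keep the masseter fascia intact, spread parallel to them, and lift the gland clear before dividing its duct and vessels. You should end up with one smooth, encapsulated piece.

On your next cadaver, reflect the cheek skin on one side to map everything, then use the small incision on the other. Choose a fresh one, because freezing blurs the color and texture differences. In live animals, check blinking and whisker movement after recovery.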